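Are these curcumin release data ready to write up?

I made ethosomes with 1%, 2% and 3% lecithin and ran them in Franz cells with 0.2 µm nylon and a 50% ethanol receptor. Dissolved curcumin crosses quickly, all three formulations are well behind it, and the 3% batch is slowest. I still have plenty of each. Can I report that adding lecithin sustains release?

Best answer: Not yet. Vesicles associating with nylon could produce the same curves, including that reassuring distance from the solution. Even two membranes that pass dissolved curcumin equally fast can put ethosomes in opposite orders.

Run every batch, above all the 3%, on both nylon and 0.2 µm PTFE, presoaked for an hour in your receptor medium. Use about six cells per combination and include curcumin solution matched for solvent and concentration.

Plot eight hours of cumulative release per area, corrected for sampling, against the square root of time. Take the linear slope as the rate and square the horizontal intercept for the lag. Afterward, chop each membrane, sonicate it for 15 minutes in ethanol and measure the curcumin it held.

Now calculate nylon/PTFE rate ratios with confidence intervals. If they vary with lecithin beyond replicate noise, or the order flips, a membrane is shaping your result. Drop one that is slower, lags longer and holds more drug. Before trusting the faster one, check that lipid is not reaching the receptor.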